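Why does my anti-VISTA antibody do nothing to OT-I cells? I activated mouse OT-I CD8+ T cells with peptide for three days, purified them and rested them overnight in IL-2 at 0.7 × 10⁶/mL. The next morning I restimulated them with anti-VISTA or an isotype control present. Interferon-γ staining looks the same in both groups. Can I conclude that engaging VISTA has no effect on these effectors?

**Best answer:** Your overnight rest at 0.7 × 10⁶/mL may have removed the target. Activated mouse CD8+ cells can express VISTA, but below about 3 × 10⁶/mL they lose it from their surface within a day. Dense cultures keep it for at least three days.

Repeat with both the rest and the restimulation at 3 × 10⁶ live cells/mL or more, for example 6 × 10⁵ cells in 200 µL in a 96-well plate. That threshold comes from one laboratory, so stain untreated wells when dosing and at harvest. Your negative result is only informative if VISTA was present.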